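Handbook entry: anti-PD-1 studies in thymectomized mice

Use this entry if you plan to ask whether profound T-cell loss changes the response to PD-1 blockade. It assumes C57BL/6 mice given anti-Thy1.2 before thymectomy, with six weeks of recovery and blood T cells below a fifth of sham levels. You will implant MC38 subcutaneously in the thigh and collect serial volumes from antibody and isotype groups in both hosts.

Dosing at first palpation is the usual habit, but both hosts can respond then, making a real deficit look irrelevant.

1. Pilot several sizes in intact mice, including just palpable and 100–200 mm³. Laboratories disagree about larger tumors, so establish what responds here.
2. Compare hosts at the largest responsive size, because universal failure is uninformative. Keep antibody alone if it reproducibly separates them, and raise the challenge if both benefit equally.
3. If advanced tumors resist in controls, implant 100,000 cells in fresh cohorts. At 100–150 mm³ (day 0), give 12 Gy locally and 4 mg/kg cisplatin intraperitoneally. After this treatment, shams can benefit from blockade while severely lymphopenic mice do not.
4. Give 10 mg/kg anti-PD-1 or isotype intraperitoneally on days 2, 5 and 8. Continue only if shams clearly benefit, since otherwise there is no response to lose.
5. On the first run, count blood T cells before and after chemoradiotherapy, which may itself damage the small pool.
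6. Test host × treatment × time to compare the benefits. Report every setting, and limit conclusions from irradiated cohorts to blockade after chemoradiotherapy.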